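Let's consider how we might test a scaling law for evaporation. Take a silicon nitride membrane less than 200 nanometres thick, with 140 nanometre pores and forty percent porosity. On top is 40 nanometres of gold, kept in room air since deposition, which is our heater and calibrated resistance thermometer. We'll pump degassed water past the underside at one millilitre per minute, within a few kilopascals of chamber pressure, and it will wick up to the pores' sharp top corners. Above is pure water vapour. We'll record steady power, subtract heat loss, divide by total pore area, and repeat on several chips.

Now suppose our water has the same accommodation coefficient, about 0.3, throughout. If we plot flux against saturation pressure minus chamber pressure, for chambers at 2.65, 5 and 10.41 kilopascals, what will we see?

I picture myself as water arriving beneath the membrane. The flow sweeps away impurities, and wettable nitride draws me into a pore. At a flux of 1 kg/m²/s, I cross in roughly 0.2 milliseconds, losing only a few hundred pascals, so the pore stays full minute after minute.

At the top, could I spread over the gold? Covering it would enlarge my evaporating area up to 2.5-fold. But gold stored in air carries adsorbed organics and no longer wets completely, and the sharp corner pins me. My capillary pressure scale is roughly 2 megapascals, so a few kilopascals barely bend my meniscus. Any adsorbed molecular layer carries too little liquid to matter. Pore area remains the right denominator.

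Am I colder than the thermometer says? Heat crosses only tens of nanometres to reach my surface, giving a conductance of roughly 10 MW/m²/K or more, against 0.15 to 0.5 for evaporation. That costs a few percent of the driving temperature difference at most.

My escape is therefore set by interfacial and vapour kinetics, with no air to diffuse through. At modest driving pressures, flux scales as the pressure difference divided by the square root of temperature. The three saturation temperatures, about 295, 306 and 320 K, change that factor by only 4%.

I expect the three datasets to fall nearly on one approximately straight line through the origin, with a slope of roughly 0.35 kg/m²/s, or 85 W/cm², per kilopascal. The higher chamber pressures should lie slightly lower, with mild curvature possible at the strongest driving.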